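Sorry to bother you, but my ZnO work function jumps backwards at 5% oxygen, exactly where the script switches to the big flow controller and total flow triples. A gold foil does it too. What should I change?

Keep the total flow constant across the whole series. Since gold jumps too, this is almost certainly a rig artefact. Choose a total that both controllers can manage, or feed the big one from a diluted oxygen cylinder for the low points.

Most likely, the faster flow cools the sample and tip or dilutes background moisture. It could also raise the chamber pressure, or the big controller could be underdelivering near the bottom of its range.

To check, hold 5% oxygen and triple the flow without switching controllers. If the jump appears, constant flow should cure it. If not, check both controllers against a flow meter and purge the idle line before switching.

If the flow must change, measure overlapping points at both flows on ZnO itself, since gold's offset may differ.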